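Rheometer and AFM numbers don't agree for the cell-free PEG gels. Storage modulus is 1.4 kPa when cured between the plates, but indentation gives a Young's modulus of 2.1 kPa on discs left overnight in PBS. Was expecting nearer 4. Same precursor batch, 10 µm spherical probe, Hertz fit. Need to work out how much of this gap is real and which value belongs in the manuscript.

Some of the gap is probably real, because you're comparing as-cured and swollen gels. Your expected 4.2 kPa is right for an incompressible gel before swelling. However, modulus in an ideal network falls only with the cube root of volume, so doubling the volume gives about 3.3 kPa. Reaching 2.1 would take roughly eightfold swelling. Weigh a disc after curing and after overnight PBS to estimate that share.

Next, check the fit. If 10 µm is the probe diameter but was entered as the radius, correcting it gives about 3.0 kPa. Use a Poisson's ratio of 0.5, recalibrate deflection sensitivity on glass in PBS, inspect the contact point and fit only the first 0.5 to 1 µm.

The discs may also be less cured, through a different light dose or oxygen inhibition at the surface, particularly with acrylates. Curing under a coverslip at matched dose addresses both.

The quickest direct test is rheometry on swollen discs, using sandpaper and light compression at low frequency. A storage modulus near 0.7 kPa means the methods agree, while a clearly higher one points to the surface or AFM analysis.

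In the manuscript, report both, labelled by method and swelling state. Use the swollen value for culture stiffness: AFM for cells seeded on top, or bulk rheometry for encapsulated cells.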